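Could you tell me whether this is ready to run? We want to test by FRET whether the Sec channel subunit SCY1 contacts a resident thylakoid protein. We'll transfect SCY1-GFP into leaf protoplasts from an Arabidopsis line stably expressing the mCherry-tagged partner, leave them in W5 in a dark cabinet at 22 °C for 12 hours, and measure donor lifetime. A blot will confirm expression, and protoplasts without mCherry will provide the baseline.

Most people would worry about unequal fluorophore concentrations faking a signal, but lifetime measurements against your donor-only baseline largely take care of that.

My concern is that you confirm a protein is made, while the measurement requires it to have finished a journey. Transport depends on the cell's condition as well as the cargo, and anything held up on the way looks incapable of doing its job. The RNA-cutting enzyme Cas13 is a good example: its usual guide RNAs stay mostly in the nucleus, so sound guides seem useless against cytoplasmic targets.

Your partner protein will be waiting in the thylakoids, but SCY1-GFP will be largely elsewhere. Expect little FRET, and a real contact could be written off.

In dark protoplasts, SCY1-GFP enters the chloroplast and stalls in the stroma. It reaches the thylakoids in light, probably because insertion needs the stronger proton motive force there. Grow the donor plants on a reversed cycle of 12 hours light and 12 hours dark, so that your overnight incubation falls in their day. Then keep the transfected cells under their growth lights for 12 hours at 22 °C. Leave a second plate in the cabinet to show import without delivery, and check that GFP overlaps chlorophyll in the lit cells before interpreting any lifetimes.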